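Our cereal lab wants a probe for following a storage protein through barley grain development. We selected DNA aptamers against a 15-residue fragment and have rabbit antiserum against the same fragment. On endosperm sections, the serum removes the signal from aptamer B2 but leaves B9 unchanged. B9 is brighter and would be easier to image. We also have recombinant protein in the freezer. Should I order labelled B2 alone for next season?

Wait before dropping B9. Fifteen residues can accommodate two epitopes, and your rabbit may have responded to only one. The deciding question is whether B9 can bind a fragment that those antibodies are already holding.

1. Load protein A beads with your antiserum, wash, and split them. Incubate for an hour with or without 3 µM fragment, then wash three times.
2. Give portions of each preparation 1 µM B9 or B2 for an hour.
3. Wash three times, release the DNA with 0.15 M NaOH, and add equimolar HCl.
4. Run replicate qPCR with a standard curve, dividing copies recovered with fragment by copies without. Enrichment of B9 alone supports a separate site.

Next, premix 250 nM B9 with 12.5 µM recombinant protein and stain endosperm with the mixture. Its signal should fade, while an unrelated aptamer treated likewise should be unaffected. Confirm by blotting a B9 pull-down from grain homogenate.

Keep B9 if these agree. Failure with working controls favours off-target binding. This approach rests on few examples and cannot exclude additional targets, so stain a null mutant if you have one.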